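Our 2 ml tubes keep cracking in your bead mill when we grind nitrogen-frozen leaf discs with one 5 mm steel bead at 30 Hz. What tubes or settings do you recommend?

I'd switch to reinforced 2 ml screw-cap tubes rated for both steel beads and cryogenic grinding, and drop to 20 to 25 Hz. Ordinary polypropylene is brittle at liquid nitrogen temperature, and a 5 mm bead at 30 Hz can easily crack it. Choose a rounded or broad bottom so the bead can't wedge, and check that the tubes fit your adapters.

Start with two 30 second runs, refreezing between them. Use roughly 50 to 100 mg of tissue, since a nearly empty tube takes the full impact. Balance the adapters and make sure the tubes can't rattle. Precooling the adapters at minus 80 °C, if they are rated for it, helps keep the powder frozen.

If tubes still crack, replace the large bead with two or three 3 mm beads, which hit less hard and grind leaf discs well. Try a few tubes of spare leaf first. For tough material that needs full speed, use steel vials or grinding jars.

Keep liquid nitrogen out of the tubes, because trapped liquid can burst them as they warm. Load dry beads and blotted discs, cap, then freeze with the caps above the liquid, wearing a face shield. Popped lids or splits after the run suggest trapped nitrogen, whereas cracked bases usually mean bead impact.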